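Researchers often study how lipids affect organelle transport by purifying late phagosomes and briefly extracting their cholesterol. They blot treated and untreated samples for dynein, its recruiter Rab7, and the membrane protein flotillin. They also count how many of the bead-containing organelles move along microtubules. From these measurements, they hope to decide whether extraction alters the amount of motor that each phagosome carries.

**1. Why might dynein relative to Rab7 double?**

The denominator shrinks. Roughly half the Rab7 and flotillin depart while dynein remains, giving 1/0.5 = 2.

**2. What should you measure instead?**

Measure each protein per organelle. Match bead numbers by optical density at 600 nm against a standard curve, and keep bands within the linear range. Other labs' results vary, so test retention yourself at several doses.

**3. Does reduced movement prove that motors detached?**

No. Dynein becomes less clustered, and transport can falter with none lost. Assess arrangement and movement separately from amount.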